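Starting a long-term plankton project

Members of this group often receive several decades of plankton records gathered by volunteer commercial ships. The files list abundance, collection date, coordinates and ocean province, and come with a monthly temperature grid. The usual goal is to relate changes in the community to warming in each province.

1. Pull both the sampled cell-months and all cell-months from the grid, so that only coverage differs. Copy your plankton bins and weights, and narrow provinces that are largely frozen or unvisited.

2. Model each set as temperature = month effect + a × centered latitude + b × year + error. Both fits are needed because, despite these adjustments, sampling can contribute as much trend as warming does, or more.

3. Contrast the estimates of b, with intervals, and assess monthly averages separately, since an offset is not a trend error. Anticipate no warming, or cooling, in North Atlantic Drift and sub-Arctic samples, and closer agreement on shelves. Support is limited, and bias elsewhere could inflate warming, so test every province.

4. Investigate differences by refitting the fixed cell-month climatology and the anomalies, since only sampling can give the former a trend. Look for route movement by plotting longitude over time and refitting persistently sampled cells.

5. Confine unresolved cases to the places sampled, without crediting regional warming, because altered routes may also catch different communities.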